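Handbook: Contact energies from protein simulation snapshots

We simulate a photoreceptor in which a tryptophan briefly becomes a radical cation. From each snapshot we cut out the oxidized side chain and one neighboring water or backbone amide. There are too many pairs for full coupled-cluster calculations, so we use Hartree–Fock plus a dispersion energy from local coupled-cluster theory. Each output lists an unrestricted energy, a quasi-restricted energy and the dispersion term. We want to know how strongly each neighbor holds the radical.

The usual approach is to add dispersion to the quasi-restricted orbital (QRO) energy, since those orbitals enter the correlation step. Its flaw is that only dispersion needs a restricted determinant. In this scheme, called HFLD, dispersion barely changes with the reference, while the Hartree–Fock term does. For aromatic radical cations with water, QRO energies can cost up to about 1 kcal/mol in accuracy, so default to unrestricted Hartree–Fock (UHF).

1. Run UHF on the pair and on each fragment, keeping the snapshot geometry and the full pair basis. This supplies the counterpoise correction.
2. Calculate ΔE_UHF = E_UHF(pair) − E_UHF(radical) − E_UHF(neighbor). Check that your script reads the UHF lines, because this is the choice that matters most. Poor unrestricted MP2 results are no reason to switch, as that failure does not carry over.
3. Compute the interfragment dispersion with QROs and report ΔE_int = ΔE_UHF + E_disp. For high accuracy, use TightPNO with TCutPNO = 10⁻⁸ and extrapolate from aug-cc-pVTZ and aug-cc-pVQZ. Confirm that the virtual orbitals localize, since diffuse functions can prevent this. Do not extrapolate the pair natural orbital space, which converges unevenly.
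4. Read ⟨S²⟩ for the pair and the radical, because strong spin contamination can make UHF the worst choice. The ideal doublet value is 0.75. If either exceeds it by more than about 0.2, also calculate the QRO and restricted open-shell (ROHF) totals. That figure is only a warning level.
5. Check one water contact and one amide contact against DLPNO-CCSD(T). Evidence for a UHF advantage is limited to aromatic cations with water, and elsewhere the references tend to perform similarly.
6. Inspect the local energy decomposition of those checks. If nondispersive correlation is large, use full DLPNO-CCSD(T) for that contact, because HFLD can underbind it with any reference.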